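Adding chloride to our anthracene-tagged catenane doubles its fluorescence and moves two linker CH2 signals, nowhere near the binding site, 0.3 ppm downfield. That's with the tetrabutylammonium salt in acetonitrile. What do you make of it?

My best bet is that chloride binding rotates one ring relative to the other. That could pull the linker out of an aromatic shielding zone and separate the anthracene from a quencher, explaining both changes. Binding could also simply stiffen the catenane or unfold the tag from the linker.

Titrate to about ten equivalents with dry salt, exciting at an isosbestic point. If the linker shifts, binding-site shifts and emission fit similar binding constants, they probably share a cause. Then compare ROESY spectra before and after chloride: changed contacts between rings support rotation, while changes confined to the tag suggest unfolding. Cool the sample if averaging obscures them.

Run tetrabutylammonium hexafluorophosphate as a salt control, and try chloride on the tagged ring alone to see whether the response needs interlocking.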